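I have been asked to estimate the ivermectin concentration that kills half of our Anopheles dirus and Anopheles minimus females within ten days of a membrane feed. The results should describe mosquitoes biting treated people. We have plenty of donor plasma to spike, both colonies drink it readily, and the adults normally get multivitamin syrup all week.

I need fresh whole blood. At the same concentration, plasma would understate killing in An. dirus and overstate it in An. minimus. Healthy controls would give me no warning, and no shared correction could fix both.

The diet needs changing too, since prolonged vitamins can inflate the An. dirus LC50. I will offer 5% syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose alone. That avoids most of the inflation and seems to help controls survive. The survival evidence is thin, so I will check both outcomes against sucrose-only siblings.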